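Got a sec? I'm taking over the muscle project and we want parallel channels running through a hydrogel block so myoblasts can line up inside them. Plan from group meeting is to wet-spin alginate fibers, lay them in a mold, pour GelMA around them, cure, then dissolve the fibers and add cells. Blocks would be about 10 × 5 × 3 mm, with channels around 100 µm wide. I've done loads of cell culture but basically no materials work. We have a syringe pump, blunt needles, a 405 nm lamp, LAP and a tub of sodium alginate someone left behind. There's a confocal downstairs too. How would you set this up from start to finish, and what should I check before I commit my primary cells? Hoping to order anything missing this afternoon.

Pilot it without cells. Order GelMA, calcium chloride, sodium citrate, 30G needles, sterile filters, silicone sheet, red fluorescent microbeads and fluorescein-labeled alginate.

Extrude filtered 2% alginate into 100 mM calcium chloride at about 50 µL/min, drawing the fibers down to 100 µm. Rinse in saline and stretch them across the mold, with the ends protruding. Add warm 8% GelMA with 0.1% LAP and cure for about 60 seconds per side at 10 mW/cm². Trim both ends, soak for 48 hours in 50 mM citrate, then flush and wash thoroughly.

Citrate only removes calcium, so long alginate chains can stay trapped in GelMA. This varies, so label your pilot fibers and image mid-block for residue.

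Check that blocks survive 37 °C and that microbeads pass through on the confocal. Then inject C2C12s at 10 million/mL, checking central viability and alignment before using primaries. Rock or perfuse, since 3 mm risks hypoxia.

If channels won't clear, try shortening the alginate (three days stirring at 80 °C, though fibers may weaken), or cast around nylon line and pull it out.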